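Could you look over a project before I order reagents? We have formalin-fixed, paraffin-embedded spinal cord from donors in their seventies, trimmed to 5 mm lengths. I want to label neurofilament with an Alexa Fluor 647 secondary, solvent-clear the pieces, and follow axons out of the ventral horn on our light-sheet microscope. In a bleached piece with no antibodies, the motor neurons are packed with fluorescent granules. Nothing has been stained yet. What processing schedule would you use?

Treat the cord with copper sulfate after bleaching and before the first antibody. Those granules are most likely lipofuscin. Section protocols quench it after staining, but doing so in cleared blocks suppresses the label as well, and you cannot count on rinsing to recover it. Early treatment keeps the pigment subdued for the weeks you will need.

Use room temperature and gentle agitation unless I specify otherwise.

1. Dewax and rehydrate the pieces, then dehydrate in graded tetrahydrofuran (THF). Extract lipids overnight in 2:1 dichloromethane:THF and rehydrate. Alcohols can leave pieces this large opaque.
2. Keep them in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C, away from light. Wash in two changes of PBS, an hour apiece.
3. Move them into 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark.
4. Repeat both PBS washes, then leave them in fresh PBS overnight.
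5. Should a pilot show weak labeling, retrieve with 10–30% formic acid for three hours and wash. Avoid heated citrate and Tris-EDTA, which can ruin blocks.
6. Permeabilize, block, and immunolabel at 37°C, budgeting up to four weeks. Feed antibody in gradually so that the center stains. Four doses of 1:800, spaced half a week apart, give 1:200 over two weeks.
7. Finish by washing, dehydrating in THF, delipidating with dichloromethane, and clearing in dibenzyl ether.

Reports from other labs are mixed, and the loss from late copper is not well quantified for any particular fluorophore. Run adjacent pieces with and without step 3, each with a no-primary partner. Image them identically, and measure background separately from background-subtracted axon signal, near the surface and deep inside. Commit the remaining cord once you see dimmer granules with preserved axon labeling.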